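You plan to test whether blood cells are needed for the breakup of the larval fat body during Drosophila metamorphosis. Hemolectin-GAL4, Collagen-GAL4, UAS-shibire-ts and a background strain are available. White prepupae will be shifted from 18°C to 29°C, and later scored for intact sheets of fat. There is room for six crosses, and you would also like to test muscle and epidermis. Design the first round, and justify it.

Each test depends on a stock chosen for where it expresses a gene, with no assurance that it develops normally. Established lines can carry unrelated defects, which then masquerade as experimental effects. The "wild-type" yeast X-33, for example, makes histidine poorly, so its slow growth without that nutrient can be misread as the limit on a given carbon source.

Here a driver that delayed fat breakup would create a false requirement for blood cells, and UAS-only controls could not expose it.

This is a suspicion for fat, but it has a precedent in neuromuscular junction dismantling. There, for unknown reasons, repo-GAL4 alone can arrest 50–70% of junctions at 7 h at 29°C while UAS-only animals look nearly normal. Driver-only crosses therefore belong in the first round.

Postpone muscle and epidermis, and use five places: each blood-cell driver × shibire, each driver × background, and shibire × background. Shift all together, subtract the higher control for each driver, and seek agreement between them. Backcross or replace any driver with a high baseline.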